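When does a dark cell mean that nothing happened? I have been reading about fly reporters that should glow after DNA recombination. Placed inside certain genes, they stay off in particular neurons, possibly silenced along with their host. The general point is that a readout with its own prerequisites can miss the event it reports. Now for my next job.

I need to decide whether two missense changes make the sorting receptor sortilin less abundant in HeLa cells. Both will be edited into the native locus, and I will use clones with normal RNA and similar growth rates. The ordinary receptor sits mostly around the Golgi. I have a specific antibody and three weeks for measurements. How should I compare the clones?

Staining would be my habit, but it could bring a prerequisite too. The fly reporter must be expressed to reveal recombination, and my receptor may have to stay crowded together to reveal its presence. If a variant scatters, I could mistake a sorting defect for destruction.

That happens with endogenous ATP7A in fibroblasts, where a normal amount of dispersed protein can look like none. For an unstained ATP7A missense line with normal transcript, failed Golgi localisation is the first suspect, ahead of degradation. I don't know that sortilin behaves alike, so I will measure abundance by Western blot, with equal loads of variant, parental and knockout lysates. If a clone stains poorly but gives a normal band, I will pursue localisation. Only a reduced band will count as protein loss.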